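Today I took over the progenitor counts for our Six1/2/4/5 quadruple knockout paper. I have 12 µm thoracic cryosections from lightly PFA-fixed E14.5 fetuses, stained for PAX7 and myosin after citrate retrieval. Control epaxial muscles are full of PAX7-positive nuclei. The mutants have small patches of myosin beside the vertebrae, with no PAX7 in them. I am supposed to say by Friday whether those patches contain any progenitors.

What catches my eye is that the deleted genes sit upstream of the very marker I am counting. Any remaining progenitor could be much dimmer than a control cell, so those beautiful littermate slides do not tell me whether I would see it.

I will take neighboring mutant sections through the myosin patches and try acetone at −20°C for 10 minutes, followed by 10 minutes of drying in air before the block. Support for this treatment is limited, so I will run it with and without citrate, alongside citrate alone and matching no-primary slides. Everything then gets 5% horse serum with 0.5% Triton for an hour, primary overnight at 4°C and secondary for an hour.

I will pick the winner by specific nuclear staining in the mutant and restain both genotypes that way. Counts go per myosin-positive area, with brightness in a separate column, and I will check MYOD and myogenin too. If this is unfinished on Friday, all I can say is that our conditions detected no PAX7-positive cells.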